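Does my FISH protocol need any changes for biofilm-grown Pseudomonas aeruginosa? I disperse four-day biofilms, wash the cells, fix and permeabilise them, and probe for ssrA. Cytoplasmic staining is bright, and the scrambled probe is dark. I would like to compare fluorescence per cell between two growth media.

Your usual protocol is fine. Biofilms need an extra step when the target is RNA bound to extracellular DNA fibres, because that DNA blocks probes until it is partly digested with DNase I. You are measuring RNA inside washed, permeabilised cells, where that shielding does not apply. Process both groups together, image with identical settings below saturation, segment the cells and subtract background. Then compare mean fluorescence per cell between media, treating each independent culture as one replicate.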